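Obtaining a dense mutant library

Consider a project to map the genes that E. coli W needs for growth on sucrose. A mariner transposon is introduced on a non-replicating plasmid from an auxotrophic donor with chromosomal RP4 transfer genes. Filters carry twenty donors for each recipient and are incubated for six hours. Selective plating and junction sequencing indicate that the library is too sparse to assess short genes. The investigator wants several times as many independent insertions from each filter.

Equip the transferred plasmid with trbK, using a promoter and ribosome-binding site active in the recipient. This RP4 gene provides entry exclusion, which conventional suicide vectors omit. Without it, surplus donors mate repeatedly with each cell and can kill it, an effect called lethal zygosis. Adding donors can therefore shrink a library.

The established position is within the transposon, where the gene persists and may influence fitness or subsequent matings. Backbone placement avoids persistence but is unproven, so compare both if neutrality matters. Eliminate CRISPR targets and remove or methylate restriction sites so that the DNA survives to be expressed.

Run triplicate filters with and without trbK at 1:1, 10:1 and 20:1, keeping recipient numbers and duration equal. Evidence for editing above 10:1 is lacking. Counterselect donors, count total and edited recipients, and divide the total by that from a donor-free filter to obtain survival. Rescue by trbK at high ratios supports the diagnosis, while continuing losses call for fewer donors or less time. Maximise mutants per filter, then tune transposase expression and verify unique insertions.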